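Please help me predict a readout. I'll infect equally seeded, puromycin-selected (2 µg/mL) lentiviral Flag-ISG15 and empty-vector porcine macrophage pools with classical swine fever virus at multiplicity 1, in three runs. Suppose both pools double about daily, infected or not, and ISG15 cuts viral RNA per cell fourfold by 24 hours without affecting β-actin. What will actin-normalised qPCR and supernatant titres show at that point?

Let's start with cell numbers, because a slower or sicker ISG15 pool could yield less virus without any antiviral effect. If we seed roughly 200,000 cells per well, both pools reach about 400,000 a day later. To explain a fourfold drop in yield, we would need one pool to have a quarter as many producing cells, which matched growth rules out. Both have been through puromycin, and actin is unchanged, so our normalisation holds too.

Now we ask whether anything saturates. At multiplicity 1, about 63% of cells are infected initially. This virus is generally non-cytopathic and takes roughly half a day to release appreciable progeny, so at 24 hours output should still be rising. The control is unlikely to have plateaued and let the ISG15 pool catch up.

Leftover inoculum could compress the difference, since we add about 200,000 infectious units. Ordinary washing after adsorption removes roughly 99% or more, and the remainder decays at 37 °C, so it should be small beside a productive infection's output.

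We should therefore see actin-normalised viral RNA at about 0.25 of the empty-vector value, with the viral Ct about two cycles later and actin unchanged. Supernatant titres should fall by roughly the same factor, about 0.6 log10, although they need not match exactly if ISG15 also affects assembly or release. Because endpoint titrations scatter by around 0.3 log, an immunostained focus count will show that difference more cleanly.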